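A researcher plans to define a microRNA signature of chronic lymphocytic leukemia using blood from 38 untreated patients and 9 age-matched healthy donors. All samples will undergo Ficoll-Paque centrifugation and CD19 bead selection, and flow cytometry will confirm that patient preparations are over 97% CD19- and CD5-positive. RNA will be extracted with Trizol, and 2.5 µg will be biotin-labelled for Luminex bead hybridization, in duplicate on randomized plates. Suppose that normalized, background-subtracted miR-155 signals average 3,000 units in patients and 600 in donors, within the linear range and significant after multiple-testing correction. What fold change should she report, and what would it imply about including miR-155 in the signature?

Dividing 3,000 by 600 gives me five, and since the signals are background-subtracted, normalized and linear, I can take that ratio at face value.

What gives me pause is that the leukemic cells are CD5-positive while most donor B cells are not. Could I be seeing an ordinary subset difference? To explain the whole result, normal CD5-positive cells would need to give about 3,000 units themselves. They make up roughly 10 to 20% of adult blood B cells, so they alone would contribute 300 to 600 of the donors' 600 units, leaving the other B cells with little or none. That would require a roughly ninefold or greater gap between resting subsets, which seems unlikely for a microRNA governed mainly by activation. Subset composition might shift the size of the effect, but I doubt it creates it. Bead selection was the same in both groups, so I see no comparable bias there.

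I would report miR-155 as fivefold higher (log2 fold change about 2.3) in leukemic cells than in healthy donor CD19-positive B cells, and include it in the signature. Sorted CD5-positive controls would be needed only for the further claim that the rise is specific to malignant transformation.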